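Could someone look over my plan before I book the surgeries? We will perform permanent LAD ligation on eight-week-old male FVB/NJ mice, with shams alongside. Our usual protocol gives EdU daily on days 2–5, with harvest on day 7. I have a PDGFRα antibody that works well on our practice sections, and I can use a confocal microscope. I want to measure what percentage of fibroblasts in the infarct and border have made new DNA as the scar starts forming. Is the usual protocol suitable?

Yes, keep your schedule. First-week labeling becomes misleading in this model when the cells of interest are cardiomyocytes. Their DNA synthesis seems to peak near days 12–15, and early injections can understate it tenfold or more. You are counting fibroblasts, which proliferate most strongly in the first week, so your doses arrive when your cells are replicating.

Here is how I would run it.

1. Give 200 µg EdU intraperitoneally at the same time each day on days 2–5, and harvest on day 7. Handle the shams identically.
2. Starting at the suture, collect five levels spaced 500 µm apart so that you sample through the injury.
3. Develop the EdU and stain for PDGFRα, with a nuclear counterstain. Include tissue from a mouse given no EdU and a section without primary antibody to set your thresholds.
4. Outline the infarct, border and remote zones by rules fixed in advance. Choose fields without viewing the EdU channel, and code the images before scoring.
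5. Use thin optical sections to assign each nucleus to its cell. The early wound is crowded with leukocytes, and many of them will also carry EdU. A CD45 co-stain helps exclude them.
6. In each zone, calculate 100 × EdU-positive fibroblast nuclei / all fibroblast nuclei. With k positives, relative counting error is roughly 1/√k, so 100 positives gives about 10%.
7. Produce one value per zone per mouse, and base your statistics on the number of mice.

You should see much more labeling in the injured region than in sham tissue. If an infarcted heart has no labeled interstitial cells at all, check the injections and the detection reaction. Report the result as the percentage of day 7 fibroblasts labeled by dosing on days 2–5, since daughter cells inherit the label. You can go ahead and book the surgeries.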